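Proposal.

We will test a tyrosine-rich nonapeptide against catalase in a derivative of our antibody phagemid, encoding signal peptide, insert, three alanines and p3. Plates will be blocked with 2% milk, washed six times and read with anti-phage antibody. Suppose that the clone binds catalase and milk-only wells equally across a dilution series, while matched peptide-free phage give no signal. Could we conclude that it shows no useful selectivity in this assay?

Review. A detection antibody that binds milk would be the obvious objection, but the blank peptide-free wells would dispose of it.

You are assessing a small molecule through a fusion, and whatever connects the two parts can contribute stickiness. Antibody phagemids often leave about 25 residues of tags and spacers, which, combined with an aromatic peptide, can produce background that wrongly condemns the peptide. That explanation requires the long connecting stretch, however. Your insert is three alanines from p3, already the format in which such a candidate should be judged.

The ordinary reading would therefore hold, and no rebuilding is needed. Report the clone as nonselective under these conditions and give other candidates priority. If you want to know what it sticks to, test plastic and milk components separately.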